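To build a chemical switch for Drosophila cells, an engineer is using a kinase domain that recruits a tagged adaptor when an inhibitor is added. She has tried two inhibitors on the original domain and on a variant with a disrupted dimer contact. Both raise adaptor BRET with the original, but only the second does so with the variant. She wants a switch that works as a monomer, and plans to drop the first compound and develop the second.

Her decision can be derived from the two possible routes to a signal. In one, drug binds, the kinase pairs, and the adaptor arrives. In the other, drug binds and the adaptor arrives without pairing. A variant distinguishes these routes only if it blocks pairing while leaving their shared first event intact.

That first event is vulnerable. Changing a dimer contact can alter the pocket's preferred conformation, weakening one inhibitor severalfold and sparing another. She could be discarding a perfectly good monomer switch because she underdosed it.

Binding therefore comes first, for all four compound and protein pairs. In a displacement assay, a fluorescent tracer at concentration T competes with the inhibitor, giving IC50 = Ki × (1 + T/Kd). Hence Ki = IC50/(1 + T/Kd). She must measure tracer Kd on each purified domain, because the mutation may alter that as well. The relation assumes little depletion, so an IC50 near the protein concentration calls for repeating with less protein.

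Next comes pairing. The second compound might dimerize the variant despite its damaged contact, so she should measure kinase-to-kinase BRET for both domains throughout the recruitment dose range.

She can then divide variant by original values for Ki, pairing EC50 and recruitment EC50, keeping the unnormalized amplitudes alongside. If Ki rises fivefold, the titration should reach at least fivefold higher. Purified-domain ratios guide dosing but cannot correct cellular signals, and an excess cellular shift remains suggestive until occupancy in cells is comparable.

The verdicts follow. The first compound's failure supports a need for dimers only if it binds normally and pairing is gone. The second compound's success supports monomer action under those same conditions. Weakened binding confounds the failure, and residual pairing leaves the success inconclusive.

Finally, she can test whether a dimer-strengthening mutation raises basal recruitment and whether the two cellular potencies track across more compounds. These checks can show a contribution at most. Without a variant meeting both conditions, she should report the responses and leave the mechanism open.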